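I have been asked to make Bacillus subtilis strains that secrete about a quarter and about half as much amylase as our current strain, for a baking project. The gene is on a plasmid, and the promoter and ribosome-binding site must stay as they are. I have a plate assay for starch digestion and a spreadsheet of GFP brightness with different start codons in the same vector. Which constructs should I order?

I should randomize the amylase's own start codon and let the starch assay choose. The spreadsheet describes GFP. Sharing a vector does not make its values portable, probably because the coding region affects mRNA folding and can supply other starts. Strengths can move severalfold, so my "quarter" strain could outproduce my "half" strain.

Before ordering, I will look for in-frame starts in the first few codons, since one could keep expression going whatever I substitute. Then I need primers with N at all three start positions, and a sequencing read of the pool to confirm an even base mixture.

If a fraction f of variants suits a target, n colonies contain one with probability 1 − (1 − f)^n. Supposing three of the 64 suit it, 100 colonies give about 99%. I will compare activity per unit biomass with the parent, then sequence, rebuild and retest the closest matches.

Support for this approach is limited and comes from E. coli. My first plate will have to show whether Bacillus gives a useful spread.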